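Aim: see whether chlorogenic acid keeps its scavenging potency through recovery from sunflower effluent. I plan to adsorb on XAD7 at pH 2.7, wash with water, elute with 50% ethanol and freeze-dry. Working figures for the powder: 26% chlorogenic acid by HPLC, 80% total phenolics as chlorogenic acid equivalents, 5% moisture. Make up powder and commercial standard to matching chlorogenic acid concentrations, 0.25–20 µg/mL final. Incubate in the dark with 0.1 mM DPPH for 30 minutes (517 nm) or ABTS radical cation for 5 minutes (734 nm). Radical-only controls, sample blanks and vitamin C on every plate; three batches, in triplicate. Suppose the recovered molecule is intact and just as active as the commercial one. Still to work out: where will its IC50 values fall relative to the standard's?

The powder's IC50 values should fall well below the standard's in both assays, at very roughly a third when expressed as chlorogenic acid concentration.

Could the other material eluted from the resin contribute enough to matter? Here it can, because chlorogenic acid is only 26 of the 80 percentage points of phenolics. Each 1 µg dosed brings about 2 µg equivalents of other phenolics, probably including related caffeoylquinic acids, which also reduce DPPH and ABTS radicals. If they are similarly active per equivalent, the powder will look about 80/26, or three times, as potent. The exact factor will depend on their identity and kinetics, and may differ between assays. Sample blanks only remove colour, and moisture is already covered by matching on HPLC content.

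This comparison therefore cannot show that potency was retained, since the other phenolics could hide even a large loss. I should isolate the chlorogenic acid peak by preparative HPLC and test that against the standard, where the IC50 values should match. The crude powder's values should be reported as whole-extract activity.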